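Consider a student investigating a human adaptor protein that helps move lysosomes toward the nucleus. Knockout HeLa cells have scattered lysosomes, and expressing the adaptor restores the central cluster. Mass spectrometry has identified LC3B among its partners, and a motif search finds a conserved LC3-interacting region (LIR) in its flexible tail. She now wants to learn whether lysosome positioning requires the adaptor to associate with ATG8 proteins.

A rescue experiment can test an interaction only if the mutation has removed it. Convention suggests replacing LIR positions 0 and +3 with alanine and showing that LC3B binding disappears. Humans, however, have six ATG8 paralogs. Such a mutant may still bind most of them and rescue perfectly well.

The student should therefore make a short deletion alongside the substitution, removing the core and its C-terminal flank. Positions −1 to +8 are a first guess, to be refined by conservation and structural modeling while preserving folds and targeting signals. Had the motif been inside a folded domain, she would perturb the ATG8 proteins instead.

The decisive experiment is a grid. FLAG-tagged wild type, substitution and deletion are each paired with seven baits: free GFP and GFP fusions of LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. She captures GFP and probes inputs and eluates for both tags and for endogenous p62, which shows that the baits work. A nuclear protein would also require thorough nuclear extraction. An extra pairing of wild type with LC3B F52A/L53A tests whether the usual docking site is involved.

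Binding is calculated as recovered adaptor ÷ (input adaptor × recovered bait), with wild type set to one. A useful mutant repeatedly scores far lower with all of the wild type's partners, while its level, location and turnover remain normal. Persistent binding calls for new boundaries or a search for a second motif.

She then asks whether lysosome clustering follows binding across both mutants. Because deletions can cause unrelated damage, she also checks the adaptor's other interactions and knocks down several paralogs singly. A relevant knockdown should impair wild type more than the deletion.

The deletion strategy has a narrow evidence base, and flanking contacts remain only a possible explanation. Two alanines often suffice and are preferable whenever the complete grid supports them.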